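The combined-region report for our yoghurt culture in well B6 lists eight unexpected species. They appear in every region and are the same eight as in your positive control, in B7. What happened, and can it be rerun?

Material from the positive control in B7 almost certainly got into B6. Finding the same eight species in the neighbouring well makes it very unlikely that they came from your culture. Yes, it can be rerun, and please don't use the current B6 result or reject the culture because of it.

Their presence in every region suggests that control cells or DNA crossed over before amplification, through a splash, a pipette tip or lifting the plate seal. If the regions were amplified together or pooled before indexing, carryover of PCR product would look the same. A less likely cause is index contamination or misassignment, particularly if the two wells share an index.

To tell these apart, we'd check the blanks, the other wells around B7 and samples sharing its indexes. Control species clustered around B7 indicate physical transfer, while a pattern following an index points to indexing. We'd also look for your yoghurt organisms in B7 and confirm they are present in B6. If they're missing from B6, the control may have been loaded there in place of your sample.

The best rerun is a fresh extraction from the original culture, in duplicate, with unique dual indexes, an extraction blank and the positive control placed well away. Resequencing the existing library would reproduce any contamination in it, and stored DNA is only suitable if it was set aside before being plated next to the control. Simply subtracting the eight species gives a provisional picture at best, since it could hide a real contaminant.

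To arrange the repeat, send us the sample and report IDs and, if we have no original material left, a few millilitres of culture, frozen in a sterile tube. We'd expect the eight species to disappear. If any persist with clean blanks, follow up with selective plating, and start that now if a batch release depends on the answer.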